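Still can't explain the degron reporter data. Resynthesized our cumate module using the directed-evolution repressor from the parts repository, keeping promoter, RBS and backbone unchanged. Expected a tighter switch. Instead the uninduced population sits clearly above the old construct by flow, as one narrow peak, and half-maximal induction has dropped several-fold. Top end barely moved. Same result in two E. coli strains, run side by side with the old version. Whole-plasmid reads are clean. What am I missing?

My best bet is the evolved repressor's own substitutions. Check whether yours is CymR^AM, with S110G and A171V. These make it respond to less cumate but can also weaken the off state, even though both lie outside the DNA-binding domain. That would raise the baseline and lower the midpoint while leaving the fully induced level alone. One narrow peak, two strains and clean reads all point to a property of the design.

If so, restore Ser110 and Ala171, keeping the rest of your new gene. Revert both, since A171V matters most but S110G also leaks alone. This tightens repression on pBBR1, but may depend on copy number and repressor level, so confirm it on your backbone.

If yours lacks those changes, or reverting them doesn't help, I'd consider these causes, in order:

- The repressor is undersupplied. Evolved sensors are often optimized together with their expression signals, so your old ones may be too weak. Resynthesis can also change translation from an identical RBS, especially if the first codons changed. Restore the source's repressor promoter and RBS, or strengthen yours.
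- The variant binds your operator less tightly. It may have been selected with a different output promoter. Use its partner promoter and operator arrangement.
- The protein is less stable. Better repression at 30 °C than at 37 °C, relative to the old construct, would hint at this, and more expression may compensate.

The degron is an unlikely culprit, since it is shared and the top end barely moved.

Compare your whole module with the depositor's complete plasmid, and check what the selection actually rewarded. Clean reads only show that you built what you ordered.

Run the revertant beside both existing constructs and nonfluorescent cells, at zero cumate and threefold steps from about 0.1 to 300 µM, sampling at matched OD. If the baseline falls and the midpoint rises together, you have your fix. Otherwise, make three or four repressor RBS variants spanning roughly tenfold upward. Those won't separate low abundance from weak binding, which would take a Western of identically tagged repressors, but you may not need to know.

If the leak persists, try the complete engineered module with both residues reverted, or go back to the old repressor, which may simply suit this reporter better.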